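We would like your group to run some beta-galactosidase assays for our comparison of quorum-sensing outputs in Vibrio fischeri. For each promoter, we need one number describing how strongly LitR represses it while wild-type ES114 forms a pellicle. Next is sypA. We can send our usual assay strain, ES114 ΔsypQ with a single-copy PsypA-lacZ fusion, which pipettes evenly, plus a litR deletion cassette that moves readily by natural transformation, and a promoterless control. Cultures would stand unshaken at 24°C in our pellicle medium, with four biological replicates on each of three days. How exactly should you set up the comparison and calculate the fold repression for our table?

The number is meant to describe LitR repression while wild-type ES114 forms a pellicle, so I first need to ask whether the assay strain reaches that state. SypQ is a glycosyltransferase needed to make the Syp polysaccharide. The strain pipettes evenly because it cannot build the normal cohesive pellicle.

Would that matter for a transcriptional fusion? In shaken culture it might not, since SypQ is not a transcription factor. In a standing culture, though, the matrix holds cells together at the surface, changing their oxygen supply, local density and exposure to autoinducers. LitR levels respond to quorum signalling, so this bears directly on what you are measuring. Deleting litR may also alter the pellicle and feed back on sypA expression. A ΔsypQ pair would lose those effects, and they need not cancel in a ratio. I can't predict the size or direction of the error, but I think the risk is substantial enough to change strains.

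The other concerns are smaller. A single-copy fusion avoids copy number variation, the promoterless control handles background, and three days of replication is adequate.

I would therefore put the fusion into sypQ-intact ES114, make its litR deletion derivative, and grow both unshaken at 24°C, with promoterless controls in matching backgrounds. Harvest both at one fixed time when the wild-type pellicle is forming. Since clumps make sampling and optical density unreliable, collect each entire culture, pellicle included, lyse it thoroughly and normalize activity to total protein.

Subtract the matching promoterless activity, then divide the ΔlitR mean by the litR-positive mean for each day. Report the geometric mean of the three daily ratios, with an interval calculated from their logarithms. Values above one indicate repression, and if wild-type activity is indistinguishable from background, give a lower bound. That whole-culture ratio from the sypQ-intact pair is the number for your table.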